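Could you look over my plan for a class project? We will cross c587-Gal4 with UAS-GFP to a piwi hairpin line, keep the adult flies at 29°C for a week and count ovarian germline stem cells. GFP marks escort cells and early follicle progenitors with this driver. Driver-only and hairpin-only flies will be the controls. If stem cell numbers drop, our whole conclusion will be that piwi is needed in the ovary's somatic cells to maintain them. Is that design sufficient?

Yes, it supports that conclusion.

This cross causes trouble when someone uses the green pattern to name a particular somatic cell type. In the germarium, c587-driven piwi RNAi also depletes cap cells, which lack visible GFP, so stem cell loss cannot be assigned to escort cells alone.

Your claim is about somatic cells as a group. Cap cells, escort cells and follicle progenitors all belong to that group, and germ cells keep their Piwi under this knockdown. Your statement therefore holds whichever somatic type is responsible, and you have no need to tell them apart.

Rear all three genotypes together, and move age-matched females to 29°C on the same day. Dissect after a week and stain for Vasa and Hts to show germ cells and their spectrosomes. With the slides coded, count germ cells that touch the cap cells and have an anterior spectrosome. Use several females per genotype, and compare the knockdown with both controls.

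If the knockdown has fewer stem cells than both, report the somatic requirement just as you have worded it.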